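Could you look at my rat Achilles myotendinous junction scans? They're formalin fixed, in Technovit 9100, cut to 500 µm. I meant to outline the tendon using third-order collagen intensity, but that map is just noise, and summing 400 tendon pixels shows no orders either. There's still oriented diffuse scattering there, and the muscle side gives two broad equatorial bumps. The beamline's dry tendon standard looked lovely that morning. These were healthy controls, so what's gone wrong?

My best bet is the embedding, with nothing wrong with your animals. Technovit 9100 can erase the collagen orders while the muscle reflections survive, however tough the tendon. The orders arise from the electron density step between gap and overlap zones. Resin may weaken that contrast or blur the axial order, but the mechanism is uncertain. A dry standard keeps strong contrast, so it vouches for the instrument but says little about embedded tendon. Your muscle bumps are probably the myofilament (1,0) and (1,1) reflections, shifted by shrinkage to roughly 1.4 times their native q.

I'd work through it in this order.

1. Rule out the integration. Sum a sector of about ±10 degrees along the fibre axis, aligning each frame by its orientation first, and look for the third order at 0.28 to 0.30 nm⁻¹. Full azimuthal averaging can bury a weak peak, as can a detector gap. Run the standard through the same script.

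2. Check the cutting plane under a microscope. Fibres running well out of the slice plane can miss the diffraction condition. If the cut is oblique, rescan one spot in 5 degree tilts over ±30 degrees, about the in-plane axis perpendicular to the fibres.

3. Test the preparation by comparing fixed tendon in PBS, a piece taken through ethanol and xylene, and an embedded piece, all lying across the beam. Orders in only the first two implicate the resin step. Strong birefringence and crimp in a thin section would argue against heat damage during polymerisation.

You can probably still outline the tendon from these scans. Subtract a resin-only background, correcting for transmission, then map the strength and anisotropy of the diffuse scattering. Classify pixels as tendon where it is oriented but the muscle bumps (look near 0.25 and 0.43 nm⁻¹) are absent, and check against histology of the slice face. Expect a mixed zone, because the tissues interdigitate through 500 µm. Beware that the muscle bumps can fall in your third-order q window, so separate them by direction.

If you need the D-period itself, use hydrated, unembedded longitudinal slices sealed between thin windows next time. Brief formalin fixation is fine.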